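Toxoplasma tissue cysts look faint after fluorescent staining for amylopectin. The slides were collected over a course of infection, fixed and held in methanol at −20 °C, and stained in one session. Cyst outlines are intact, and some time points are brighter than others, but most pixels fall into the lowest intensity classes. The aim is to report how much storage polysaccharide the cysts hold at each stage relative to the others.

Most people first lengthen the exposure or strengthen the Schiff reagent. Either can raise background, and neither addresses the likely cause. Methanol fixation and storage mute periodic acid–Schiff fluorescence from cysts. Alcohol helps retain soluble glycogen, but water-insoluble amylopectin does not need that protection.

**Remedy:** Prepare new slides, fix them in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, and hold them in PBS at 4 °C. Keep staining, exposure and thresholds identical throughout. Avoid methanol storage even after paraformaldehyde, since it has not been tested.

**Existing slides:** Use them for relative trends among identically treated samples. Do not interpret their overall faintness as depletion or pool their intensities with those of the replacements.

**Confirmation:** The dimming has been described only qualitatively, and its mechanism is unknown. Divide a fresh preparation between the two treatments to see its extent yourself. For lengthy collections, also compare brief and prolonged PBS storage, because shelf life is unestablished. Cysts that remain faint may truly contain little amylopectin, particularly early in infection.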